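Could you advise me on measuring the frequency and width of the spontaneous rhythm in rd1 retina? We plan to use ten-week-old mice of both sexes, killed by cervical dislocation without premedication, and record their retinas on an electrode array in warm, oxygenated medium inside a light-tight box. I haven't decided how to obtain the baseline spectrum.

Flickering room lights would worry most people, but your box excludes them.

I did pause over the word "baseline", since whatever every preparation receives can shift a measurement without any control revealing it. For that to happen, though, the agent must reach the living system. In corneal recordings the anaesthetic has that opportunity: urethane gives an rd1 peak at 7-8 Hz and about 1 Hz wide, whereas ketamine/xylazine gives 10-15 Hz and about 5 Hz.

Your mice receive no drug, so there is none to carry into the dish. Go ahead in the ordinary way. Let the tissue settle, average spectra from five-second epochs, and fit a Gaussian peak above the aperiodic background. Report its mean as the frequency and 2.355 standard deviations as the width.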